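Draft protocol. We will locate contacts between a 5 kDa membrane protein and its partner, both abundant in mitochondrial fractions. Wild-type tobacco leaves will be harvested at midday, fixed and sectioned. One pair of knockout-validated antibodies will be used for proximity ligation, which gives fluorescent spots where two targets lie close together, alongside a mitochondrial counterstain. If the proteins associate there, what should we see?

Comments. A tiny protein is being located with one arrangement of much larger labels, and bulk can disturb a molecule's contacts. Even a dye can disfavour one of two orientations in which proteins bind. In split-YFP imaging, swapping the fragments can change which organelles glow, probably by masking a targeting signal.

To misdirect a protein, however, the label must be attached while it travels. These proteins are native, and are fixed in place before any antibody arrives. Expect spots on mitochondria, and proceed as drafted.

1. Fix and section the leaves.
2. Run the ligation with the one antibody pair and routine single-antibody controls.
3. Score overlap with the counterstain, and report it as proximity of the native proteins.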